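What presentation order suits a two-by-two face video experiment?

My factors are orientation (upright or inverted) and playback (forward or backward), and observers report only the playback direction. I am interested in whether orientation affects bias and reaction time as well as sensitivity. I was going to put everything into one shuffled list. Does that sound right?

Split the list by orientation, put a break between the two blocks, and have half your observers begin with each. Keep playback random and evenly balanced within blocks.

With one list, "looks upright" can leak into "looks forward", and switching may especially slow inverted trials, giving you bias and timing differences caused by the procedure. Blocking should reduce these while preserving the upright sensitivity advantage.

The evidence is not conclusive. For a direct check, assign people randomly to equal-length versions of both designs and test whether design interacts with orientation.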